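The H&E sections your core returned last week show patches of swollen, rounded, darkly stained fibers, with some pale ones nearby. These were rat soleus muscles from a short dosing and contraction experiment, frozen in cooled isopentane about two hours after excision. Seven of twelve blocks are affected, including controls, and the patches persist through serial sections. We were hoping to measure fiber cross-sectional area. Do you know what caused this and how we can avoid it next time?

These sound like hypercontracted fibers, injured while the muscle was still alive. Calcium enters through damaged membrane and pulls segments into swollen, dark masses, leaving pale, depleted stretches nearby. Persistence through serial sections argues against a cutting or staining fault, and ice damage would produce holes. Since controls are affected, look at the steps all the muscles shared.

If dosing was by intramuscular injection, that is my first suspect, because the needle and fluid pressure can both injure fibers. A lengthwise pass may damage many more fibers than the needle's width suggests, so start with fewer, shorter passes. You can also use a smaller volume, given slowly through a finer needle, or another route. Otherwise, dissection injury is likeliest, so handle only the tendons and avoid stretching the muscle or cutting its belly while fresh. The two hours before freezing could worsen either, and an adult rat soleus can develop a hypoxic core even in an oxygenated bath. Keep any incubation short, at around 25°C, with the electrodes clear of the tissue.

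The position of the patches is your quickest clue. A track or local pocket suggests injection, an edge suggests handling or electrode contact, and a central zone suggests hypoxia. Also compare the seven affected blocks with the five clean ones by operator and time to freezing. If that is inconclusive, freeze a few muscles straight after excision, a few after dosing only, and a few after the full protocol. If you inject, add a few given the needle without fluid.

Next time, freeze within minutes of the last contraction. Blot the muscle, pin it at resting length, and immerse it for about 20 seconds in isopentane that is just starting to solidify.

Your current blocks may still be usable. Ask for sections at another level near the midbelly, ideally stained for laminin, and measure minimum Feret diameter alongside area in at least 200 intact fibers per muscle. Exclude the patches and their borders by a fixed rule, blind to treatment, and report the excluded fraction by group. Drop blocks with widespread damage, since swelling will bias the sizes.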